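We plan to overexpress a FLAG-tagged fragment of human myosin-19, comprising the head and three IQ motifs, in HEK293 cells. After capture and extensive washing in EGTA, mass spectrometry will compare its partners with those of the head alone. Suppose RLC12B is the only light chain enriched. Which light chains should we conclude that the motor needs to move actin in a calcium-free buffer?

A pulldown reports what was bound in the extract and stayed bound through washing. The procedure follows from that.

1. Roughly, specific recovery = bait captured × starting occupancy × fraction surviving the washes.

2. None of those terms measures what movement requires. Low occupancy or poor retention could each hide a necessary chain.

3. Truncated myosin-19 has such a chain. Calmodulin is not enriched in EGTA, but adding it roughly triples the purified motor's gliding speed in EGTA. Matching the two buffers therefore does not make the list complete.

4. Candidates must come from more than that one condition. Run pulldowns in 1 mM EGTA and 1 mM calcium, compare each with its own head-only control, and keep anything enriched in either. Calcium reveals calmodulin and preserves RLC12B enrichment.

5. Because recovery and activity are different quantities, choose the assay buffer by activity. Calcium slows this motor, and surplus RLC12B slows it when calmodulin is supplied in EGTA.

Hence we coexpress both chains with the heavy chain and measure gliding in EGTA, adding 4 µM calmodulin and no further RLC12B.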